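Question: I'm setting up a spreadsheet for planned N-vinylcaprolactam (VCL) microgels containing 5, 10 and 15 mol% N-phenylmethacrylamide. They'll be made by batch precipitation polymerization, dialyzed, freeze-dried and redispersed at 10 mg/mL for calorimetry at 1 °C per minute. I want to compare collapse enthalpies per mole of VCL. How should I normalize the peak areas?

Best answer: Your denominator is the amount of the less reactive ingredient in a purified product. A recipe can't guarantee that number, because a more reactive partner may take over the particles, leaving the rest to be washed away.

Short-spacer pyrazole methacrylamides do this to VCL in batch, and a 15 mol% feed can give nearly pure comonomer spheres with no transition. Hydrophobic groups next to the backbone are probably responsible. Your phenyl is similarly placed, which justifies a check without proving anything. If VCL is depleted, dividing by its nominal amount would understate the enthalpy per mole and could create a false trend.

Give the spreadsheet a column for measured composition. Find comonomer moles, n, by proton NMR of a weighed dry sample, using an internal standard clear of the phenyl signals. Neglecting crosslinker, VCL moles are (m − nM)/139.2, where m is sample mass in grams and M is comonomer molar mass. Scale that to the mass in the calorimeter and divide the peak area by it. If little VCL is present, try adding comonomer three minutes after initiation and measure again.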